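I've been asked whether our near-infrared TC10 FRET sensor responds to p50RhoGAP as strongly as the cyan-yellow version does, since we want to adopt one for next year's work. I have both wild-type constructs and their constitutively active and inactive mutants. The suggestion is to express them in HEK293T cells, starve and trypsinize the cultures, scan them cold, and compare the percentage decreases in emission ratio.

The harvest is what catches my eye. In HEK293T, wild-type TC10 sensor signal is near maximal in fixed monolayers but bottoms out in starved, trypsinized, chilled cells. I could end up comparing two responses with no room to happen. I can't assume both versions share that drop, so I'll check each in both preparations against its own identically handled mutants. For the p50RhoGAP comparison itself, I'll fix unstarved cells in their wells and measure each version's acceptor/donor decrease from its sensor-only control.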